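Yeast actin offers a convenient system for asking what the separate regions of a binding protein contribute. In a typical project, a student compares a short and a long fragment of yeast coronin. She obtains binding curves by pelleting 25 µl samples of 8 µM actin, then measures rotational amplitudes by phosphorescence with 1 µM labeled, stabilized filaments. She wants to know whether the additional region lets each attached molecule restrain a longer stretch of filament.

A quick analysis could credit the additional region with extending restraint when the fragments differ only in how much is bound. Kd and Bmax from concentrated actin are apparent values, and they may predict dilute binding well for one fragment but poorly for another. If the short fragment's occupancy is overstated twofold, its fitted reach shrinks by about half. Replication preserves this error, and allowing for ligand depletion, although necessary, does not remove it.

The remedy is to pellet each fragment with 1 µM actin throughout the concentration range used for phosphorescence, keeping labeling, stabilizer, buffer and temperature identical. Scaling to 200 µl retains the original quantity of actin. The molar ratio of bound fragment to actin gives v.

Fit the amplitudes to θ(v) = θsat − (θsat − θ0)(1 − v)^n, in which θ0 and θsat describe bare and saturated filaments. Compare n, the approximate reach in protomers, separately from maximal restriction.

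Failed extrapolation is unexplained and rests on few observations. Superimposing calculated and measured occupancies shows whether it affects a particular fragment.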